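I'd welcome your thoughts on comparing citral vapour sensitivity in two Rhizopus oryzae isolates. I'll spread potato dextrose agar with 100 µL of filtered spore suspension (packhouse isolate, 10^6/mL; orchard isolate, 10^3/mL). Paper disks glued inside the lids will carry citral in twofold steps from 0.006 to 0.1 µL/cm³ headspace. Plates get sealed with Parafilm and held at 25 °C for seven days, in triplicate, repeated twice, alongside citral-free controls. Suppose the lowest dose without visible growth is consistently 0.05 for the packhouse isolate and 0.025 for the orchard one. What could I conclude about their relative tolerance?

Your two inocula differ a thousandfold: each packhouse plate receives about 100,000 spores, while each orchard plate receives about 100. That matters when the endpoint is no visible growth, because Rhizopus spreads so quickly that a few survivors can cover a plate within seven days. A dose that stopped 99.9% of spores in both isolates would leave about 100 able to grow on a packhouse plate, yet leave most orchard plates clear. Citral also gets absorbed, degrades and escapes through Parafilm over the week, giving those survivors a chance to recover.

This bias pushes in exactly the direction of your result, and the gap is only one twofold step, the smallest your series can resolve. An inoculum difference this large could easily produce it. Replication would reproduce the bias along with everything else, and the citral-free controls would only confirm that both isolates grow.

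You could therefore report each inhibitory dose alongside its inoculum, but you couldn't conclude that the packhouse isolate is more tolerant. The two might be equally sensitive, or the order might even be reversed.

Count spores from cultures of the same age, check that germination is comparable, and test both isolates side by side at the same density, ideally at both 10³ and 10⁶ per mL. Add finer dose steps between about 0.0125 and 0.1 µL/cm³. If the packhouse isolate still needs more citral at matched inocula, you have evidence of greater tolerance.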